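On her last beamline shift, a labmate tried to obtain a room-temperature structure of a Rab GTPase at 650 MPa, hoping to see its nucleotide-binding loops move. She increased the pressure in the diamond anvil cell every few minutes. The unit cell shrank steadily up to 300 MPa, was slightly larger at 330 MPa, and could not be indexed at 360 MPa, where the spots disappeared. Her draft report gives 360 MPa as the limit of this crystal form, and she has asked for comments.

The telling detail is that the unit cell grew while the pressure rose. Ordinary compression shrinks it, so this points to a conformational transition. A quick passage probably strands neighboring molecules in different states, whereas an orderly switch of the whole lattice takes time. Her limit may apply only to that ramp, and the crystals might tolerate twice as much.

Before reporting it, she should give a crystal a night well below the transition. Neither inching across nor resting at 650 MPa has been shown to replace that pause.

First, she should make sure that the crystals are stable in the pressure medium. Mother liquor with 55–65% PEG 400 is one candidate, though hers may need something else. Her lost crystal has already supplied the threshold, and it is a better guide than solution data because crystal contacts shift the equilibrium.

Next, she should take an unused crystal to about 240 MPa, two-thirds of that threshold, and confirm that volume is still dropping linearly. It must then sit for roughly 12–16 hours, so her booking needs to span a night. Weaker spots at this stage do not justify unloading it.

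In the morning she should check for pressure drift and proceed to 650 MPa. Increments of 50 MPa at 5–10 minute intervals are sensible, although untested. Collection can begin when both pressure and cell dimensions have settled.

Finally, she should replot volume against pressure to locate the break, and examine backbone shifts and B-factors on either side. Her ambient reference must use the same medium, or loop ordering by PEG could be mistaken for a pressure effect.

Experience with this schedule comes from just one protein. If it fails, another crystal deserves a longer pause or a different resting pressure, but neither is likely to rescue an unfolded protein or a conformation that the packing cannot accommodate.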